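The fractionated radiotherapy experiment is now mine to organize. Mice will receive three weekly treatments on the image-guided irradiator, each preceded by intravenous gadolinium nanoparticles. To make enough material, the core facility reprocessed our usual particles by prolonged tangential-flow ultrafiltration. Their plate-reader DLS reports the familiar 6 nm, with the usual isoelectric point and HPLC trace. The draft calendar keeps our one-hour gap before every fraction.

Approving that calendar could put every fraction ahead of blood clearance, sensitizing healthy tissue. Those quality checks do not measure circulation, and DLS can overlook the 1–2 nm that may slow renal elimination here.

I will order Taylor dispersion sizing of both lots. Either way, I will track each at treatment dose, assaying gadolinium in three or more mice at 1, 4 and 24 hours and 7 days. The gap I enter will be one at which tumor levels are holding while blood and tissue along the beam path have dropped.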